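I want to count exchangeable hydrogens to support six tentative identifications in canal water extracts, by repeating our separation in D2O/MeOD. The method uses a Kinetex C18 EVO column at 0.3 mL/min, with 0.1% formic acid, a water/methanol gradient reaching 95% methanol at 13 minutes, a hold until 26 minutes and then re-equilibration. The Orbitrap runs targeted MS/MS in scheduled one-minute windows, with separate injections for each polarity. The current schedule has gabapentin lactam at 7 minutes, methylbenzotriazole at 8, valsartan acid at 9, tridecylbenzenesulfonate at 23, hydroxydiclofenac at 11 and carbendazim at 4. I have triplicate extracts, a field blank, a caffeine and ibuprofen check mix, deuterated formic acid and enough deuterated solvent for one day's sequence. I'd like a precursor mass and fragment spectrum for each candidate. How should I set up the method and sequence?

My existing precursor list will not work, because each positive ion gains 1.0063 per exchangeable hydrogen, plus another for the charging deuteron. I expect gabapentin lactam at 156.135 and methylbenzotriazole at 136.084 with one exchange each, carbendazim at 195.096 and valsartan acid at 270.107 with two each, and hydroxydiclofenac at 316.044 with three. The sulfonate loses its only labile hydrogen on ionization, so it should stay at 339.200 in negative mode.

Back-exchange could lower the counts, but deuterated acid and a small injection should limit it. Caffeine at 196.094 will check deuteron addition, while ibuprofen's anion should remain at 205.123. The field blank covers surfactant contamination.

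Retention worries me more. The five early compounds elute on the gradient, which should keep solvent isotope shifts fairly small. The sulfonate elutes ten minutes into the hold, probably retained partly by the EVO phase's slight positive charge in acid. There, a modest change in ionization or solvent strength could move it by minutes, out of its window or even beyond the hold. I cannot predict the direction confidently, and my check compounds would not warn me. With so few targets, scheduling buys little anyway, and I have no solvent for a second day.

I will drop the time windows and run full scan with continuous MS/MS on the masses above, five in positive mode and one in negative, so that unexpected exchange counts still show in the full scan. After equilibration and the check mix, I will inject one extract in negative mode with the hold extended to 40 minutes, which uses about 4 mL more solvent, then set the hold to end two minutes after the sulfonate cluster. The field blank and triplicate extracts will follow in each polarity, with the check mix last.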